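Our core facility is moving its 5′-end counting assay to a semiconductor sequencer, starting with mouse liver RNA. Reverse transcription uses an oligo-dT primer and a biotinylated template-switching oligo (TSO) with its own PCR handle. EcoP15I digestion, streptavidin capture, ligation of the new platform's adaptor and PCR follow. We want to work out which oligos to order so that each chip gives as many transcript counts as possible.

A fragment needs biotin to be captured and the TSO handle to amplify. Switching supplies both at a template's 5′ end. The oligo-dT primer also has a 5′ end, so copying it could yield false tags that pass both selections. Therefore obstruct that end: **order 5′ biotin-TEG on the primer as well as the TSO.** Poly(A)-end fragments will now bind the beads but, lacking the handle, should not amplify exponentially. The mechanism is unproven and the suppression unquantified, so compare primer-containing read fractions from modified and plain primers on the same RNA.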